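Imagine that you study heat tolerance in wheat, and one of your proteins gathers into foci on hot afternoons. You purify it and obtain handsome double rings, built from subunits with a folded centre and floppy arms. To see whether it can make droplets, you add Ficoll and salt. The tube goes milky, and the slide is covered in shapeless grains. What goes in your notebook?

Write that the rings aggregate. Their arms may be busy holding neighbours, so you have yet to test free subunits. Find the lowest urea concentration that separates them, judged by light scattering, while the centre stays folded, judged by circular dichroism. Add urea first, add crowder and salt second, and keep that urea level in the final mixture so the rings cannot rebuild. Then look again. Finally, try an assembly-defective mutant without urea. If it also makes droplets, you have good grounds to credit disassembly rather than unfolding.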